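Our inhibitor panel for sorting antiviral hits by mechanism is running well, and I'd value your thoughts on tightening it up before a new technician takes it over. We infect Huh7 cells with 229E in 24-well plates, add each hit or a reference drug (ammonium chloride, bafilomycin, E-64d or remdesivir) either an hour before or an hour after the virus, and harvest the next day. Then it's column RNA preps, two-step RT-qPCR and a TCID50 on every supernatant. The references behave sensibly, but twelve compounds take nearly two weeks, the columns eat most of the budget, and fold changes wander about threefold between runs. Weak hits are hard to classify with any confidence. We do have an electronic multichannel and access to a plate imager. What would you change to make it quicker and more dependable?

I'd move to 96-well plates and make imaging the main readout, which removes most of the columns and TCID50s. Fix at 16 to 24 hours, stain for 229E nucleocapsid or dsRNA plus DAPI, and score percent infected cells, with nuclear counts flagging toxicity. Twelve compounds should take about three days.

For consistency, use single-use aliquots of one virus stock, fix the seeding density and passage range, and aim for 20 to 40% infection in vehicle wells. Dispense with the multichannel, match DMSO throughout and fill the outer wells with buffer. Normalise to vehicle and remdesivir on each plate, requiring a Z-prime of about 0.5 or better.

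Run six-point threefold dilutions in duplicate at both addition times, on two separate days, since EC50 shifts classify weak hits better than single-dose fold changes. Synchronise entry by binding for an hour at 4 °C, washing and warming. I'd also move the late addition to about three hours and use the earliest harvest that stains well, because ongoing entry and second-round spread blur the distinction.

Keep TCID50 for confirming hits and for any that look inactive by imaging, as assembly or release inhibitors can be missed. Before calling an ammonium chloride-like hit entry-only, also try adding it during the exponential rise in viral RNA, since early, continuous exposure can hide a later effect, though this may not apply to 229E. If staining disappoints, use direct lysis with one-step RT-qPCR.

Before handover, run the four references through both methods, then have the technician repeat that plate to set acceptance ranges.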